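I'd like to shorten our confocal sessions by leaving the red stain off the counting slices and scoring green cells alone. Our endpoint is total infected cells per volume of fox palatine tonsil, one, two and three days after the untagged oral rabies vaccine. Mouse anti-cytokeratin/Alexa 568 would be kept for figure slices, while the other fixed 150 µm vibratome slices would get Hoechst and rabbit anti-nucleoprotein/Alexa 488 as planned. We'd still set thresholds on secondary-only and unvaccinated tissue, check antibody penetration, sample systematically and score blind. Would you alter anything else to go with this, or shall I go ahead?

The count needs a way to recognize infection, a way to separate one cell from the next, and a measured volume. Nucleoprotein staining supplies the first, Hoechst the second, and the stack dimensions and tissue outline the third. Cytokeratin tells me whether an infected cell is epithelial, which would matter for counts by cell type or per volume of epithelium. The endpoint here is all infected cells per volume of tonsil, so it enters neither the numerator nor the denominator.

Could the red channel be doing some less obvious job? Infection may be patchy and concentrated near the surface, and if fields were chosen by finding keratin-positive regions, removing the stain would change the sampling. They are being sampled systematically, however, and nuclear staining shows the architecture well enough for orientation. Cytokeratin might also help a little with outlines in crowded foci, but it is not a membrane marker and would not outline infected nonepithelial cells. Assigning green cytoplasmic signal to individual nuclei is how those foci would be counted anyway.

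Green autofluorescence is a real risk in tonsil, as is nonspecific antibody binding. The unvaccinated and secondary-only tissues address both, and keratin positivity would not have proved that a green signal was viral. The vaccine is untagged, so there is no encoded fluorophore to confuse with Alexa 488 or to require another channel. Weak labelling in the middle of a 150 µm slice could cause undercounting, but the penetration check is already there for that.

I also see no reason for the rabbit antibody's staining to depend on the mouse antibody or its secondary being present. All counting slices will receive the same treatment across the three days and be scored blind, so the omission introduces no difference between time points. The figure slices will still illustrate where infection sits relative to the epithelium.

Go ahead with Hoechst and anti-nucleoprotein alone on the counting slices, and keep everything else as planned.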